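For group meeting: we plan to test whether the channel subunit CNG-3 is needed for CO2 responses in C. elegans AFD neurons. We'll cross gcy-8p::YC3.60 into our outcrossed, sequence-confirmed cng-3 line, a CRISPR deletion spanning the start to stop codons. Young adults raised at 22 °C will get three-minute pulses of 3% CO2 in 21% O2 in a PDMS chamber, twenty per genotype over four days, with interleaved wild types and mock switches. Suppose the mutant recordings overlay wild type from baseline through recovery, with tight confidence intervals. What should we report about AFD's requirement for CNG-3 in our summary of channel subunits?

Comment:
A negative result is only as good as the loss of function behind it, so we can start with the allele. With the whole coding sequence gone, there is no truncated protein or alternative isoform to supply activity. The line is outcrossed and confirmed, and recording adults from a homozygous stock leaves no plausible maternal contribution.

Next, could the traces match because we aren't really measuring a CO2 response? AFD is extremely sensitive to temperature, so a change of gas stream could stimulate it by slight cooling. Our mock switches test for that, oxygen stays at 21%, and both genotypes share a cultivation temperature and recording days. Could the indicator be flattening a difference? YC3.60 can saturate at a large peak, but we are supposing agreement through baseline, rise and recovery. A meaningful defect would be unlikely to hide in all of those, and tight intervals from twenty animals per genotype mean we haven't simply lost it in noise.

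We might also be tempted to hedge because CNG-3 is expressed in AFD and is linked to temperature responses. But a subunit can shape one response and be dispensable for another, and TAX-2 and TAX-4 can form a working channel without it. Other subunits might even substitute in the mutant. That would bear on whether CNG-3 normally takes part in the channel, whereas our question is whether the response needs it. If the response is unchanged without the protein, it doesn't. Double mutants would answer a different question, and a rescue experiment would have no defect to rescue.

We should therefore enter it in the summary as a clear negative: CNG-3 is not required for the AFD calcium response to 3% CO2 in young adults raised at 22 °C. We'll show the overlaid traces and the interval on the difference beside that sentence. Given the outcome described, we can be quite confident of this reading, and it needs no further experiments to stand.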